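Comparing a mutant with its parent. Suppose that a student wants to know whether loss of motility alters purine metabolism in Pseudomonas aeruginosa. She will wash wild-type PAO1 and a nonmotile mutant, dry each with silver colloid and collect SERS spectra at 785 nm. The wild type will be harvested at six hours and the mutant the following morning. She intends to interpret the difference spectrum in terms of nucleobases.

Harvest time alone could separate these samples. Pyocyanin dominates washed, dried PAO1 at 6 hours but is insignificant at 3 and 24 hours, even though the oldest broth is blue-green. The mutant's timing needs checking.

Measure both strains at all three times on three days, always at OD 0.3, then choose one shared time. Include blank colloid, the filtered last wash, and pyocyanin and nucleobase standards. If the wash shows pigment, wash again and retest. Attribute a difference to purines only when its whole pattern matches the purine standards in these matched harvests.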